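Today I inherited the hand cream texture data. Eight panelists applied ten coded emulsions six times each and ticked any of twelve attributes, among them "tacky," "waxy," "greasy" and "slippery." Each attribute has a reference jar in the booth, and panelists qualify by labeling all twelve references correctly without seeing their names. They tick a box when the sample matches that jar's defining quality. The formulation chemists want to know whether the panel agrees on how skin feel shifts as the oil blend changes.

A hasty correlation of the raw tables could overstate agreement about the blends. If everyone nearly always ticks "slippery" and rarely ticks "waxy," their tables will correlate even when they disagree about every shift. I need to remove those attribute baselines.

Could I also be understating agreement? That happens when people have private vocabularies, with one recording a change under "greasy" and another under "waxy." Centering cannot reconcile different columns, so I would have to calculate distances between creams within each person and correlate those. But these panelists match samples to the same jars, and all have shown that they can label them. A column means the same thing for everyone. The ordinary attribute comparison is appropriate, and it will tell the chemists which qualities change.

1. I'll calculate each panelist's tick proportions in a table of ten emulsions by twelve attributes.
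2. From each column, I'll subtract its mean across that panelist's ten emulsions.
3. I'll line up the 120 centered values in the same order for everyone, calculate Pearson's r for the 28 pairs of panelists, and average the results.
4. Because pairs overlap, I'll get the confidence interval by jackknifing, omitting one whole panelist each time.
5. I'll shuffle emulsion labels independently for each panelist many times and recompute the mean to see what chance produces.
6. I'll randomly divide each person's six applications per cream into two sets of three, correlate the centered tables, and estimate reliability as 2r/(1+r). That helps me distinguish an erratic panelist from one who consistently differs.
7. I'll plot each attribute against oil blend, with one line per panelist. If the creams fall into two obvious groups, I'll recalculate agreement within each.

The chemists will get the mean correlation, its interval and the plots. If repeatable panelists disagree about tackiness, I'll report it as a real difference in their judgments of the creams.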